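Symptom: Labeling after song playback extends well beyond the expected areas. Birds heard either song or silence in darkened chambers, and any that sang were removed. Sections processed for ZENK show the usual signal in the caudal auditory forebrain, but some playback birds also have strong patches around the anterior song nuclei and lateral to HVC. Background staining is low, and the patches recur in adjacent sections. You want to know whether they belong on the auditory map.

The likely cause is hopping, which playback provokes even in darkness and which induces ZENK in these places. Removing singers does not control for it. Score video blind to treatment, derive a movement cutoff from resting controls without consulting expression, and compare only awake, silent birds below it in both groups. Patches confined to movers are movement-associated. If you lack video or enough still birds, repeat with n/p birds, where n is the number needed and p is the fraction qualifying. Allow for losing half or more of the listeners, but pilot this, since the estimate rests on little evidence.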